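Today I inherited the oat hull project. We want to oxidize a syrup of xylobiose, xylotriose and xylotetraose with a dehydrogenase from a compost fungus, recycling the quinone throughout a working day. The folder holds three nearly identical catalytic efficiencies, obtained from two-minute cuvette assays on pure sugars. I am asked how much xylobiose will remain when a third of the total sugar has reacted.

Each of those cuvettes held one sugar, whereas the syrup makes three compete for hours. Matching efficiencies therefore cannot assure me that each will fall by a third. Longer chains might react earlier and leave extra xylobiose, though that tendency is too thinly documented to assume. I will sample the syrup reaction under our process conditions and measure every sugar and acid by chromatography. With f as the fraction oxidized, ln(1 − f) for each longer chain divided by that for xylobiose gives the preference. My answer will come from those curves.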